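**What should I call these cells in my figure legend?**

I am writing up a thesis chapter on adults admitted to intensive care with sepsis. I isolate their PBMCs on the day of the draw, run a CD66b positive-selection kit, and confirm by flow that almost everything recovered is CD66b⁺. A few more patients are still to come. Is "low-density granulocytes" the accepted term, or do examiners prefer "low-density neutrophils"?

**Best answer**

Your product forms when beads catch cells displaying enough CD66b. In sepsis, that can include dim CD14⁺CD15⁻ monocytic cells as well as bright granulocytes. Both register as CD66b⁺, so your purity justifies neither name.

Add CD14 staining before and after each remaining selection. Plot it against CD66b on live singlets, keeping monocytes in the gate, and write "CD66b⁺ cells enriched from PBMCs" with each subset's percentage. Say that unmeasured samples may contain both, since typical proportions are poorly established. For granulocyte-specific claims, sort CD66b-high CD14⁻ cells.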